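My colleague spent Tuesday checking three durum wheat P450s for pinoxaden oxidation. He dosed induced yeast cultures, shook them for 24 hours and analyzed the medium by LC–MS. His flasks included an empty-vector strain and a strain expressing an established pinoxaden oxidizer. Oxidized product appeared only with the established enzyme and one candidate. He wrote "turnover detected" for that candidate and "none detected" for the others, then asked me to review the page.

I would sign it as written. Pinoxaden negatives are suspect when they come solely from microsomes never shown to oxidize it, because even an expressed, active enzyme can look silent there. Nicosulfuron carries the opposite risk and is best started in microsomes with NADPH.

He, however, fed living cells for a full day, and his reference strain converted pinoxaden itself. The empty vector accounts for the yeast's own metabolism. There is no reason to switch formats, and he can proceed with the positive candidate.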